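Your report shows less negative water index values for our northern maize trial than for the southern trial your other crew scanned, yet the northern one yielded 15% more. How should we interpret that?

You shouldn't conclude from those values that the northern trial was more water stressed. On this index, less negative normally means less water in the sensor's view, but different crews scanned the two trials, so the site difference is mixed with any measurement difference. Unless the instruments were compared side by side, the values are best used to rank plots within each trial.

There are three main explanations, in the order we would check them:

- The equipment or method differed. The water signal at 970 nm is small, and even spectrometers of the same model can give offset values after proper white referencing if their mirrors or gratings differ. Viewing height and time of day add to that. We would check each unit's optics and have both crews scan the same 20 or so plots simultaneously, from wet to dry. That gives the size and direction of any offset, so we can put both trials on one scale and see whether the remaining gap exceeds the combined calibration and sampling uncertainty.
- The crops were at different stages or had different cover. The index reflects the amount of foliage as well as its hydration, so a younger or senescing canopy reads drier. Growth stage records and NDVI would show this, and the fix is to compare scans at matching stages.
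- The north really was drier that day, but it mattered little for yield. A scan just before rain or irrigation can misrepresent a season, while cooler weather at silking, longer grain fill, hybrid or nitrogen supply could easily account for 15%. Weather and soil moisture records are the best check.

The quickest first step is to plot yield against the index separately for each trial. If more negative plots yield more at both sites, the index is behaving as expected and the reversal lies between sites, although that alone won't separate an instrument effect from a field effect.

Please send us sowing and silking dates, rainfall and irrigation records, and confirmation that both yields use the same grain moisture basis. If a joint scan isn't possible, compare entries using each one's difference from its trial mean or shared check hybrids. That also removes any real site difference, so judge site stress from a soil water balance.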